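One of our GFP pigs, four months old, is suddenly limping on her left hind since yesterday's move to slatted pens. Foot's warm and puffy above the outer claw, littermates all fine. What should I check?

Most likely she has caught the outer claw or scraped the coronary band on the slats, and infection is starting (bush foot). Ask your vet to see her today, because it can reach the joint quickly.

Wash the foot and compare it with the other hind. Look for a cracked wall, white line separation, a torn heel or dewclaw, and anything lodged between the claws. A wound with pus or spreading redness supports infection. Intact skin and reasonable weight bearing suggest a bruise or sprain, which should ease with rest. If she won't bear weight, she needs checking urgently for a fracture or septic joint. Feel her other joints and take her temperature, as about 40°C or above also points to infection.

Move her to a dry, bedded, solid floor with food and water close by, and clean any wound with dilute chlorhexidine. Ask the vet about meloxicam, usually 0.4 mg/kg intramuscularly, and antibiotics if it looks infected. Mark the edge of the swelling so you can see whether it spreads. If it does, or she's no better in 48 hours, she needs another examination and probably X-rays.

The GFP is unlikely to be relevant, but log the injury and check the pen for sharp edges, broken slats and wide gaps before a littermate does the same.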